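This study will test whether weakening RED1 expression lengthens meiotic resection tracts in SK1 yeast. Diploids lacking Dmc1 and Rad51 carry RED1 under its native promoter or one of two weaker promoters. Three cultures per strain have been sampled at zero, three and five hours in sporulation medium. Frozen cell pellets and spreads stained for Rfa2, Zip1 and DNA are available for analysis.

The primary endpoint will be hyper-resected bands on a HIS4-LEU2 Southern blot, expressed as a fraction of lane signal minus the time-zero fraction. Whole-nucleus Rfa2 is unsuitable because RPA also collects in large, DAPI-poor clumps that need no resection and increase in frequency with declining Red1.

Each promoter strain will therefore have a rad50S counterpart, which forms breaks but leaves them unresected. These controls will define area and DAPI cutoffs for blind scoring. Retaining clump-bearing nuclei, we will report clump frequency separately from chromosomal focus and track intensity. Imaging will count as support only if corrected rad50S signal approaches baseline.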